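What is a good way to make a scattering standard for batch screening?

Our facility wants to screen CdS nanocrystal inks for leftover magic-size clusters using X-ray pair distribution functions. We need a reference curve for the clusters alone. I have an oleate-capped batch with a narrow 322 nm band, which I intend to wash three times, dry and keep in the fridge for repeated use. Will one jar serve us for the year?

Best answer: Your standard could end up containing the very particles you want to distinguish it from. Purifying oleate clusters can generate regular quantum dots, however clean the starting spectrum. Your fits would then assign some nanocrystal signal to clusters.

Build the standard from a cadmium precursor made with phenylacetic acid, since phenylacetate clusters tolerate purification better. Laboratories have had mixed outcomes, so test a small portion, taking spectra before washing, after each wash and once dry. You want a stationary band about 10 nm wide with nothing growing on its red side. Stop washing once free ligand is gone, and try an aprotic antisolvent, because alcohols can favor the 311 nm isomer.

The fridge is a separate problem. Dry 322 nm material can become the 311 nm form at 15 °C, while 50 °C can reverse that. Time this change in your powder, then dry, hold and scan it at temperatures where its peak stays put. Collect the reference promptly and recheck absorption afterward. Suspect dots if sharp correlations extend past 10–20 Å.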